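When live lactobacilli are combined with oligosaccharides in an overnight barrier assay, too large an inoculum can abolish their protection. In T84 monolayers challenged with *C. difficile* toxin A, *L. rhamnosus* with bovine milk oligosaccharides preserves transepithelial electrical resistance (TEER) best at a starting density of 10⁵ cfu/mL, where the pair protects more than the sum of its parts. Protection is still considerable at 10⁴ and 10⁶, but is gone above 10⁷. Testing only a heavy dose would make a working pair look useless.

Choosing the dose with bacteria alone also misleads. They protect only weakly, and do best at a hundred times the pair's best inoculum.

At the working dose, live bacteria, oligosaccharides and epithelial cells together produce an unidentified soluble activity that protects fresh monolayers. Why protection disappears at high inocula is unknown.

Titrate the combination under challenge:

1. Run tenfold inocula spanning 10⁵ cfu/mL and your usual dose, with and without oligosaccharides. A lactose-depleted whey fraction, mainly galacto-oligosaccharides and sialyllactoses, works at 5 mg/mL and protects little alone.
2. Put the bacteria directly on the monolayer in antibiotic-free medium. Separating them with an insert abolishes protection, as does penicillin–streptomycin.
3. A workable schedule is 2 hours of pretreatment, then about 20 hours with enough toxin to leave 20% of baseline TEER in unprotected wells.
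4. Include oligosaccharide-only and toxin-only controls, and a positive reference such as 20% MRS broth. Because MRS protects, check whether carried-over broth does too, and if so, try washing the bacteria first.

Do not accept a dose because TEER stays high without toxin. On limited evidence, very heavy loads of bacteria alone leave unchallenged monolayers looking healthy. Nor should you reject a dose because the medium turns acidic. Protective cultures reach about pH 5. Lactic acid alone does not protect, but neutralizing the spent medium weakens its soluble activity.

The dose peak is established for one strain on one cell line. Whether it holds for other strains, epithelial models or challenges is open, so titrate in those too. At 10⁵ cfu/mL, *L. paracasei* also protects with these oligosaccharides, but *B. longum* and *E. coli* Nissle do not. Lactose and fructo-oligosaccharides do not substitute for milk oligosaccharides with *L. rhamnosus*.

If a lower inoculum protects better, confirm it and use it. If your usual dose does as well, keep it. When no inoculum protects while the positive reference does, reconsider the oligosaccharide dose or the pairing.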